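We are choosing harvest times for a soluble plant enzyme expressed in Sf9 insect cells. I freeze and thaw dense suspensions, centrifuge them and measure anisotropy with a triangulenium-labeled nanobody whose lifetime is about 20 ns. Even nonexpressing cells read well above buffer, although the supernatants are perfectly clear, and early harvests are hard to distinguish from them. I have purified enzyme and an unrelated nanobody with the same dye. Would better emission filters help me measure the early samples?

Readings like these can arise because broken cells release DNA and RNA that centrifugation leaves in solution. These may slow the free nanobody through viscosity or dye binding, which resembles target binding. Filters cannot fix that, and blank subtraction cannot restore the lost range, so try digestion first.

Freeze-thaw three times in PBS with 5 mM MgCl2, 0.01% Triton X-100 and EDTA-free protease inhibitors. Add a Benzonase-type nuclease, starting at 90 minutes and 37 °C for 50 million cells per mL. Spin at 20,000 × g for 20 minutes at 4 °C, and read after 10 minutes with probe.

The gain in Sf9 extract is uncertain, so compare your unrelated nanobody in buffer, digested lysate and mock-incubated lysate. Increase digestion until the background levels off. Check by immunoblot that your enzyme remains intact and soluble, and digest colder if necessary. Investigate optics, then nonspecific binding, only if an offset persists.

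Subtract the control and calibrate below saturation in a constant amount of digested nonexpressing lysate. Your detection limit is 3.3 blank standard deviations divided by the slope.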